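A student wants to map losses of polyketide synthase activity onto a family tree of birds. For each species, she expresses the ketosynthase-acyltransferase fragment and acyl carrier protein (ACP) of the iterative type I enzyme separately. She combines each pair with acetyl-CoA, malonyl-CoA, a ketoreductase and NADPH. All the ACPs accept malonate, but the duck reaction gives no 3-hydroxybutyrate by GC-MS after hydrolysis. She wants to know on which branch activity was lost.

**Can she mark a loss on the duck branch?**

She cannot, because the blank may come from dissecting the protein. An ACP removed from its synthase can accept malonate yet fail with a competent ketosynthase. Scoring that as inactivity would invent an evolutionary event.

**What should she run before scoring species?**

She should assay every ketosynthase with both its own ACP and free-standing *E. coli* holo-ACP, each at 100 µM holo protein. She must verify carrier loading and ketosynthase priming, and include no-ketosynthase and catalytic cysteine-to-alanine controls. Switching carriers can reveal activity that longer incubations and redesigned linkers miss. Evidence comes from a single bird synthase, so she must check species individually.

**How do the outcomes affect her tree?**

Ketosynthase-dependent product with either carrier means that condensation is retained, although the native rate and final product remain unknown. If both fail, she should enter "unknown," check reduction of each acetoacetyl-ACP and test the full-length duck enzyme, because its ketosynthase fragment could be defective.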